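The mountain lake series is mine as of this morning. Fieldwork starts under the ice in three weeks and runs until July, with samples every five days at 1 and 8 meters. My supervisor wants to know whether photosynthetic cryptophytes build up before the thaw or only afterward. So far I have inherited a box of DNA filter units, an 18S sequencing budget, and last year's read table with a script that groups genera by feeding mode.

What would convince me that an under-ice population is photosynthetic? I would need to see chloroplasts. The script can discard CRY1 and Goniomonas, but other aplastidic cells apparently sit within the reads called Cryptomonas or Teleaulax. They could dominate before the bloom, exactly when my question is decided. Plastid scoring therefore has to be my primary measurement.

That means packing fixatives. Every date and depth gets a Lugol's bottle for biovolume, plus a Lugol, formaldehyde and thiosulfate sample that I'll put onto a 0.8 µm filter within 24 hours and freeze.

I'll hybridize filter pieces by CARD-FISH, with CryptoB and CRY1 probes separately, add DAPI, and inspect each positive for chloroplast autofluorescence. I need specificity controls and a pigmented culture to catch fading. My curve will be the plastidic positives' share of all eukaryotes times total eukaryote concentration.

Support for the hidden heterotrophs is still slim, so I'll track aplastidic cells minus CRY1 to learn whether they matter here. Last year's reads can only stand for both kinds together.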